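Skimming an endpoint reporter map, I'd have said that the mouse driver Slc6a4-Cre targets thalamus and spares cortex. Yet it faintly marks deep cortical neurons at birth, a label that later vanishes for unknown reasons. Use it to ablate neurons in newborns, and those cortical cells are depleted too, probably directly.

My note from this reading is that selectivity belongs to the circumstances in which it was examined. At another stage, the same handle may grip additional cells, whose contribution gets attributed to the intended ones.

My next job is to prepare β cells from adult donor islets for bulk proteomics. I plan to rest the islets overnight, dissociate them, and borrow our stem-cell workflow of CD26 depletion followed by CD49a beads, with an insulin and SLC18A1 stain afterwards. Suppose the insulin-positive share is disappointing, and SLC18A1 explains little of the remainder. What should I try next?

I too would be carrying a selection rule from one developmental stage to another. CD49a is my driver, β cells are my thalamus, and any other captured endocrine cells are my cortex. Their proteins would enter my list as β-cell proteins. The difference is that my bystanders survive in the tube, so I can identify them directly without following a time course.

The analogy can't name them. The relevant fact is that, in stem-cell-derived islets, δ cells can accompany β cells through this sort, possibly because they bear CD49a. Labs report mixed results even there, so for donor tissue it's only a suspicion.

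Before adding another column, I'll plate an aliquot sparsely and stain for insulin and somatostatin, with DAPI. I'll score several hundred cells per donor and measure SST mRNA in all three fractions. Somatostatin-only cells, with SST peaking in the CD49a+ fraction, would support co-purification. If they're plentiful, I'll report their percentage and call the sample β-enriched with δ cells.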